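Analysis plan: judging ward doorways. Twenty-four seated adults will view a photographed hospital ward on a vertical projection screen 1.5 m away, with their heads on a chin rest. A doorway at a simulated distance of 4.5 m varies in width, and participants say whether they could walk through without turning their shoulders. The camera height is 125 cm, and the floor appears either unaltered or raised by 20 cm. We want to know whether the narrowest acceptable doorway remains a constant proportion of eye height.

Eye height will be measured for every participant in both scenes. The geometric values, 125 and 105 cm, assume that people place their eye level at the vanishing point. They may place it far above or below, so no fixed correction is available. Perceived eye level can also follow the floor upward, cancelling perhaps a quarter to a half of the rise. Someone who scales perfectly to experienced eye height could therefore appear to fail.

1. We will estimate critical width A as the 50% point of each person's psychometric function in each condition.
2. After all doorway judgments, we will show both scenes again with the same posture and viewing geometry, fixing the doorway at 90 cm. Participants will move a thin horizontal line to their perceived eye level in the scene.
3. We will average eight settings per scene, four starting from the top and four from the bottom, with scene order randomized. Blank-screen settings will reveal biases unrelated to the ward.
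4. We will measure h, the screen distance from that condition's doorway base up to the mean setting. Subjective eye height is H = hD/d, where D is simulated doorway distance and d is screen distance, so here H = 3h. We will separately record the setting relative to the vanishing point, since eye level can rise while H falls.
5. We will report A/H alongside A divided by geometric eye height, all in centimetres, with confidence intervals for the within-person differences between floors. Scaling predicts a constant ratio.
6. We will divide the proportional change in A by the proportional change in each eye height. A value of one indicates full scaling.

Evidence for scaling to subjective eye height is limited, so these comparisons treat it as a hypothesis. Any remaining difference may reflect other size cues, such as the floor tiles.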